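How much of a treatment's effect belongs to its active ingredient? Plant stem pieces are shaken in a solution of a division-blocking drug to double their chromosomes. Some can double with solvent and shaking alone, possibly through stress, so attributing every doubled shoot to the drug overstates its power.

Tiny lipid-protein disks are used to bring signaling proteins to mouse blood progenitors. For reasons unknown, unloaded disks can raise cell numbers too, which a buffer control never reveals. In both cases, the fair comparison keeps everything except the property under test.

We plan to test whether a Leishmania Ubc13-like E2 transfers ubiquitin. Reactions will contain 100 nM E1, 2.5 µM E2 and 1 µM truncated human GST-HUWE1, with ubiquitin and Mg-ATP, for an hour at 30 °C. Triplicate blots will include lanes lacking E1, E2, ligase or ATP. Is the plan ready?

No lane retains the protein while withholding its chemistry, so the two contributions cannot be separated. We lack the counterpart of the drug-free shake or the unloaded disk, and might certify an inactive E2. Indeed, this ligase can make polyubiquitin with an unchargeable E2 variant while making none without E2. The evidence is limited, but replication would not expose such an error.

Dropouts alone cannot show transfer, so the plan needs additions. Include 2.5 µM of a folded, unchargeable mutant whose catalytic cysteine is replaced by alanine, sacrificing another dropout if lanes are short. Separately, test charging without ligase or the E2's variant partner, which can deplete the thioester. Look about 8.5 kDa above the E2 for a band present only without reduction. Infer transfer if charging occurs and the smear requires the cysteine.

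Since this is a Ubc13-type enzyme, also run reactions with a compatible RING ligase both with and without its partner, which can itself give a smear with this HUWE1, and inspect them for monoubiquitination and free chains before calling it inactive.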